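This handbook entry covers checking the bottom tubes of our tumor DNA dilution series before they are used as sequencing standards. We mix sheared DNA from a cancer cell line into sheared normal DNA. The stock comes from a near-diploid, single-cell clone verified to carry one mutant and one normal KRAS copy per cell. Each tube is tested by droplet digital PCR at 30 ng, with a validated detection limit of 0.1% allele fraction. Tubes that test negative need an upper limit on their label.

Use twice the detection limit. That shortcut can fail in patient plasma, where a single mutation may not represent the tumor DNA being shed and genome-wide estimates must be judged against a measured floor. Here every tumor genome carries the marker at a known dosage, so the conversion holds.

1. Run the stock, the normal diluent and a water blank with the tubes. The stock should read near 50% and the others negative, confirming that the assay works.
2. Check droplet counts and total KRAS copies against the validated ranges, because the detection limit depends on input. At 30 ng, about 9,000 copies enter the reaction, so an allele fraction of 0.1% supplies about nine mutant copies and is very unlikely to be missed by sampling.
3. Double the allele fraction of each positive tube, since half the tumor copies are mutant. Compare the result with the intended dilution to catch pipetting errors.
4. Label negative tubes as containing less than 0.2% tumor DNA. No genome-wide confirmation is needed.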